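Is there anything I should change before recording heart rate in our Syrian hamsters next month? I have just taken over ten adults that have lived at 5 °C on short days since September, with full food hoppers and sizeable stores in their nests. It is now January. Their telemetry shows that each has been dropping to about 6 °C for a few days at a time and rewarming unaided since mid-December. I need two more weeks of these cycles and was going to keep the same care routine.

Keep your routine. Abundant food matters when you are waiting for Syrian hamsters to begin hibernating, because it can leave you waiting about three months. That is when a stepped reduction in food after cold acclimation helps.

Your traces show that all ten have already started and are cycling successfully, so there is no onset left to advance. Cutting rations would add risk for no benefit. Leave their stores, since they eat between bouts, keep water available and minimize disturbance. Continue temperature logging and daily breathing checks, and make your recordings as planned.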